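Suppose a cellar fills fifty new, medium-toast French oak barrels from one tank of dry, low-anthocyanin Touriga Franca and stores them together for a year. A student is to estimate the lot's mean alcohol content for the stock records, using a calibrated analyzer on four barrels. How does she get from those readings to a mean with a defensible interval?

Start from the variation of the quantity being reported, which here is alcohol.

Each result equals the lot mean, plus that barrel's departure from it, plus measurement error. The standard deviation s across barrels captures both sources of scatter. Averaging n independent results divides their variance by n, giving a standard error of s/√n. The 95% interval is therefore the mean ± t × s/√n, with Student's t at n − 1 degrees of freedom.

Writing s as a percentage of the mean, CV, and the desired half-width as d percent gives n = (t × CV/d)².

That square becomes expensive for total anthocyanins, the free grape pigments, measured by the Somers–Evans assay. In this wine after a year in new French oak, their CV is roughly 30–50%, so ±15% can demand dozens of barrels. The stock records require no pigment value, however, and three or four barrels suffice for alcohol in the same wine.

She should choose four at random, measure each, and record the mean ± 3.18 × s/2.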